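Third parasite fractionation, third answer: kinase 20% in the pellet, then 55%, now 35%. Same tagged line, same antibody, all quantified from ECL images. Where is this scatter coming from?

My first suspect is the ECL quantification, because strong bands saturate or exhaust the substrate, making the ratio depend on loading and exposure. Rerun all three preparations on one gel with a twofold dilution series of total lysate. If the numbers converge, it was the blot. If they still differ, look at the preparations.

- For the blot, use unsaturated raw images within the dilution series' linear range, or switch to fluorescent secondaries. Load equal cell equivalents, since equal protein overrepresents the smaller fraction.
- Incomplete lysis or carryover comes next. Probe for a soluble marker such as aldolase. If its pellet share tracks the kinase, standardise cell number per volume, detergent lot, time and spin, and wash the pellet once. An integral membrane marker will reveal pellet loss.
- Uneven recovery is likely if supernatant plus pellet falls outside roughly 80 to 120% of input. Add fresh protease inhibitors and dissolve the pellet fully in SDS buffer.
- Real variation is plausible if the markers behave and only the kinase moves. Harvest a tightly matched stage and include phosphatase inhibitors.

Next time, split one harvest into three parallel fractionations to measure your technical scatter. Bring each pellet up to the volume of its supernatant, so equal loading volumes compare directly.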